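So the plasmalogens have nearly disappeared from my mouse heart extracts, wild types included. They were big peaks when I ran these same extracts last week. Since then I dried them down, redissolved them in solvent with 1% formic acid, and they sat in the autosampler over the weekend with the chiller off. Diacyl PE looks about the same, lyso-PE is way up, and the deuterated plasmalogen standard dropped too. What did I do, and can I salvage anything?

You almost certainly hydrolysed them with the formic acid. The plasmalogen vinyl ether bond is very acid labile, and a warm weekend in 1% acid gives it plenty of time to break, releasing a fatty aldehyde and a lysophospholipid. That explains the raised lyso-PE, the stable diacyl PE and the loss of your standard. Oxidation during drying may have contributed, particularly if the films sat in air, but I'd then expect some loss of polyunsaturated diacyl PE too.

The cleavage can't be reversed, so use last week's data if the QCs were acceptable. Otherwise, go back to any extract that never saw acid, or re-extract frozen heart, for which 10 to 20 mg is plenty. If these vials are all you have, chill them now, wash out the acid by a chloroform, methanol and aqueous ammonium bicarbonate partition, and keep the lower phase. Since the standard degraded alongside your analytes, ratios for surviving peaks may give rough estimates, but I wouldn't publish them because species needn't decay equally. Diacyl lipids are probably usable after checking against the first run. Discard the new lyso-PE and lyso-PC values, as heart contains choline plasmalogens too.

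To confirm the cause, dry two aliquots of fresh standard or spare extract, redissolve one with acid and one without, and inject both immediately and after a weekend at room temperature. Progressive loss only in acid means hydrolysis. If both start low against an undried aliquot, look at drying or redissolution. A good signal from the undried aliquot also clears the instrument.

Next time, dry under nitrogen with about 0.01% BHT and promptly redissolve in acid-free solvent, such as 1:1 isopropanol and methanol. Keep the autosampler at 4 to 10 °C, load only a day's samples, and hold a reserve aliquot at -80 °C. The usual 0.1% formic acid in the mobile phase is generally tolerated because exposure lasts only minutes.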